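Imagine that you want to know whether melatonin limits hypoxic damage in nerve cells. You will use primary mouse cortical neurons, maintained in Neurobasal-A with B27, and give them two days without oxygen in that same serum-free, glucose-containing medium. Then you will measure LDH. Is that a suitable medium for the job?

Yes, it is. You may remember that omitting serum can leave hardly any hypoxic injury to measure. That happens in SK-N-SH, a proliferating neuroblastoma line, and even there results vary by lab, so you would try both media first. But look at which cells we have today. Primary mouse cortical neurons are severely injured by 48 hours of hypoxia in their usual Neurobasal-A with B27. Melatonin will have plenty of damage to act against. So confirm the injury against your ordinary normoxic controls, and run the experiment without serum as planned.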